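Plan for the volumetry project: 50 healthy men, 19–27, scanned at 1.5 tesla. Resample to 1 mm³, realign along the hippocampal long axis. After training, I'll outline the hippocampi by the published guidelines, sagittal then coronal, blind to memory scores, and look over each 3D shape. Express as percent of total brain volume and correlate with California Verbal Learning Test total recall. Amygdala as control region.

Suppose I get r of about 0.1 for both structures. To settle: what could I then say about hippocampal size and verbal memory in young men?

Let's start with what could flatten a real relationship. Hand tracing involves judgement, so we might drift as we work through the scans. With one trained rater, fixed guidelines and blinding, that should mostly add noise. If volume reliability is roughly 0.9 and recall reliability roughly 0.8, a true correlation shrinks by about 15%, so our 0.1 would correct to about 0.12. To turn a true 0.4 into 0.1, tracing reliability would have to fall below 0.1, which is implausible. Retracing ten scans would document it.

Could healthy young men all be at ceiling? Some will reach 16 words on late trials, but total recall sums five trials and usually spreads well below its maximum of 80, so we should have enough variation.

Now we draw the 95% confidence interval. With 50 men and r of 0.1, it runs from about −0.18 to 0.37, with two-sided p near 0.5.

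We can therefore say that we found no evidence that relative hippocampal volume predicts total verbal recall in healthy young men. A strong association is unlikely, while a small or modest one remains possible. The matching amygdala value gives no sign of regional specificity. Our conclusion concerns size and list learning, and leaves open delayed retention and how much the task depends on hippocampal function.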